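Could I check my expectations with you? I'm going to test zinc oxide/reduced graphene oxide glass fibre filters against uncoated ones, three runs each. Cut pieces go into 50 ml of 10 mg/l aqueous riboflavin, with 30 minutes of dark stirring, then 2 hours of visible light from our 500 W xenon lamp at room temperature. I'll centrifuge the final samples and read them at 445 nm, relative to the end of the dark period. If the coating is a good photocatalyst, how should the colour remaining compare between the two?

The natural expectation is that the coated filter leaves much less yellow colour, while the uncoated one stays near its starting value. The dark period takes care of most adsorption, and the uncoated filter shows what the lamp does by itself. With a fairly light-stable dye, that would be a sound comparison.

Riboflavin, though, is very light-sensitive. The 445 nm band you are measuring absorbs the lamp's blue output, and the excited molecule breaks down its own ribityl side chain without any catalyst. In neutral or slightly acidic water, the main product is lumichrome, which barely absorbs at 445 nm. A UV cutoff filter won't prevent this.

Would it be fast enough to matter? You have 0.5 mg, or about 1.3 µmol, with a starting absorbance near 0.33 in a 1 cm cell. If the solution absorbs roughly 0.1 W of blue light, that is about 0.4 µmol of photons per second. Even if only one in a few hundred destroys a molecule, the half-life is of the order of ten minutes. Lamp distance could shift that rough estimate severalfold, but two hours is still likely to cover many half-lives.

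Both vessels share this bleaching, but you can't subtract it usefully once the control has almost no colour left. Any small final difference could reflect coloured photoproducts or shading by the darker coated pieces.

I would dim the lamp and sample every few minutes, including a vessel with no filter, to compare rates. Alternatively, use a substrate that doesn't absorb visible light, such as phenol, and follow it by HPLC.

As planned, expect both solutions to be largely bleached, with little difference between them, even if the coating is an excellent photocatalyst.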